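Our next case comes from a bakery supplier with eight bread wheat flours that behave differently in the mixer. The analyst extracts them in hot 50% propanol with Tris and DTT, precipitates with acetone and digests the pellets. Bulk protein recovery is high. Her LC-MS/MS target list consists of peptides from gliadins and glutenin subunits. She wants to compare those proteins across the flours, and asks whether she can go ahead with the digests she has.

She should run those digests as planned. Aqueous propanol dissolves gliadins, and DTT, helped by heat, breaks the disulfide bonds that hold glutenin polymers together. Her solvent suits her targets.

When would a high protein yield mislead us? It can do so when we are measuring wheat amylase/trypsin inhibitors. Those proteins are salt-soluble and form such a small share of the flour that their loss hardly moves the bulk figure. Plain ammonium bicarbonate tends to give a larger inhibitor total, because the propanol procedure recovers less 0.19, 0.53 and WASI and brings no advantage for the CM types. Not every laboratory finds that ranking, so you would test both extractions on your own flour before measuring inhibitors.

Now look at her list. Everything on it is a gluten protein, and a mild aqueous buffer would leave most of that material in the residue. She has no reason to switch. She should keep preparation identical across the eight flours, confirm that her peptides are specific, include replicates, and compare each target from flour to flour.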